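A shallow dip appears at transcript ends when DNA packaging is averaged over a catalogue of unstable yeast RNAs. Confirmed members show no clear dip. It comes mainly from a minority of doubtful entries, possibly misfiled stable RNAs. A few outsiders can thus lend a whole class a faint version of their own trait.

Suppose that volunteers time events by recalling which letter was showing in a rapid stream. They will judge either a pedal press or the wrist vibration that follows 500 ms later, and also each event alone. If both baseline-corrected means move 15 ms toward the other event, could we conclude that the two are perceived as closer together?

This plan also averages everything filed under one label, so any wrongly filed members will colour the result.

| Yeast profile | Timing task |
|---|---|
| Catalogue entries | Trials labelled "pedal" |
| Doubtful entries | Trials reporting the vibration |
| Shallow dip | Small inward shift |

Wrong-event reports move each mean by roughly their frequency times the delay. Just 3% would give 15 ms, inviting a false claim about perception. This is known for clock faces, and is a suspicion to check for letter streams.

The means show only that reports shifted. Transcripts can be retested individually, but a trial cannot, so membership must be modelled:

- Retain reports lying near the other event.
- Fix each person's two distributions from their baselines, allowing for the duration of each letter.
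- Fit a mixture in which a fraction of reports comes from the wrong distribution.
- Compare it by AIC with null and causal-inference models.
- Present results with and without people favouring the mixture, having planned this beforehand.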